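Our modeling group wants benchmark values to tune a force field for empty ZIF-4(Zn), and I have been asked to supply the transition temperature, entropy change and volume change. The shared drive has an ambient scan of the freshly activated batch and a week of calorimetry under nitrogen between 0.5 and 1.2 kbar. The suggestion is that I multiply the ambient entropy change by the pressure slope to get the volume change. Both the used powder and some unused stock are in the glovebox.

That multiplication only works if both factors describe the same solid, and I doubt they do. Nitrogen gets into these pores. A few hours can leave the transition tens of kelvin higher and much of the powder inactive, some as a dense polymorph that ordinarily takes strong heating to form. Staying below published collapse limits is no protection. The modelers could end up fitting a volume change that belongs to nothing.

So I need two separate records, and the used powder needs characterizing from scratch.

For the unused stock, I'll check particle size and collect diffraction across the transition, giving the volume change directly and the fraction that never switches. With the fresh calorimetry corrected for that fraction, this is their benchmark. If they want a pressure slope, I'll measure it in non-penetrating silicone oil.

For the used powder, I'll run a broad ambient scan, since the peak may be tiny and far from where it started. Quantitative diffraction above and below it gives f = 1 − w(dense) − w(untransformed), with each w relative to total mass. I'll record ΔS(total) and ΔS(active) = ΔS(total)/f, calling the latter a lower bound if inactive material escapes the refinement.

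I also need to know which nitrogen runs came after the sample settled. I'll expose fresh portions for progressively longer until their ambient scans stop changing, which should take roughly a day.

The settled runs belong with the used powder's ambient scan, though I'll leave that point out of the dT/dp fit because gas probably leaves on decompression. Then I'll test the slope against Δv/ΔS(active), using that powder's own specific volume change, and compare isobaric heats with isothermal sweeps. Heat fading while the slope holds would suggest more dead mass, so any reuse needs another check.

I'll label this second record "nitrogen-exposed, gas content unmeasured, reactivation untested" and keep it out of the empty-framework targets.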